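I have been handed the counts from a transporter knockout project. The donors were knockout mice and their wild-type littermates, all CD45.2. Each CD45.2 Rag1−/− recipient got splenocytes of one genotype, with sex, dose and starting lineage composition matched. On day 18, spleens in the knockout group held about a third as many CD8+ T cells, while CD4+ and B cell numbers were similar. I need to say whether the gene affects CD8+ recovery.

I should compare the two groups directly. A shortfall confined to CD8+ cells would worry me had the comparator been CD45.1, since those cells can beat even wild-type CD45.2 cells severalfold after co-transfer into such hosts, leaving other lineages level. That design needs an extra wild-type versus wild-type group. My donors are littermates sharing CD45.2, so there is no congenic difference to subtract. I will compare log counts per recipient and report the fold difference with its confidence interval. An interval wholly below one supports reduced recovery caused by the knockout.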